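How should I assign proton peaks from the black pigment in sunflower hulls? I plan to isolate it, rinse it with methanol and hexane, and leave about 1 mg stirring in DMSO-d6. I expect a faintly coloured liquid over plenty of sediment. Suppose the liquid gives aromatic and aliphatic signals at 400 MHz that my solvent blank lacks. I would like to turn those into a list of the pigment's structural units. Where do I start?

Your spectrum will come from the small share of the powder that dissolves. A minor but soluble ingredient can make up most of that share, and since it arrives with the sample, it will be missing from the solvent blank too.

In human brain neuromelanin, first-extract peaks can disappear on further extraction even after solvent washing. The evidence is limited, and it does not tell us which hull peaks, if any, will do so. Start by testing that risk with three extracts of the same sediment.

1. Stir about 1.0 mg very slowly for 48 hours in 0.7 mL of 99.8% DMSO-d6. Centrifuge and keep the liquid.
2. Give that pellet two more rounds in fresh solvent, without pooling the extracts. Starting over with new powder would only reproduce the first extract.
3. Carry a blank without hulls through the same reagents and tubes. Put the same amount of internal standard in every NMR sample.
4. Acquire all spectra alike. Reasonable starting settings are WATERGATE suppression, about 8192 scans and 1.5 Hz line broadening.
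5. For the peaks you care about, add HSQC and water-suppressed diffusion spectroscopy (DOSY) on extract one. Try a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths with 512 transients each.
6. Cross out the blank's peaks, then compare the others with each other and with the standard.

A peak that washes out belongs to something separable, which could be either a contaminant or a small natural component of the pigment. A peak that lasts has not thereby been shown to be covalently attached. The dark polymer itself may give no detectable signal.

If everything shrinks in step, the soluble pool is running out, so work from the first extract's DOSY. If some peaks shrink faster than others, keep extracting until the ratios stop moving and draw your candidate units from the later spectra.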